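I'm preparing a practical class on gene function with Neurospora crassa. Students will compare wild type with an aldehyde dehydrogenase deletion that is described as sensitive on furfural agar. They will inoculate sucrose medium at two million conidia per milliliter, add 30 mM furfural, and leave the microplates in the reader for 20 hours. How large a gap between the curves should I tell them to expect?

Don't promise one until you have considered that the phenotype was defined in one assay and will be demonstrated in another. A label such as "sensitive" belongs to the conditions and measurement that earned it, and may not survive a change in either.

You are exchanging a colony on a surface for a young submerged culture. The curves could overlap, and your students would conclude that the enzyme contributes nothing to tolerance.

In this fungus, an aldehyde dehydrogenase deletion can perform about 40% worse than wild type on 60 mM furfural agar, with no extra lag or inhibition in microplates. The explanation is unknown, and the discrepancy is documented for very few genes.

Keep the microplates, but add agar, and use 0, 30 and 60 mM in both. Have students count germinated conidia at four and six hours, record lag, and measure colony radii as three separate scores. Book several days, because 60 mM can stall even wild type for 40 hours. Ask them to fit extension rates after recovery, and to accept a reproducible defect in either format as evidence of sensitivity.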